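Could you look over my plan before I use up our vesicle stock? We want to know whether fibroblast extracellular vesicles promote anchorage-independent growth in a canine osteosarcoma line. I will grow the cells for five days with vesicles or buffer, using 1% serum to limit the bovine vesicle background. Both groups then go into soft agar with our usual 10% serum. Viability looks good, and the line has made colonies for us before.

Keep both groups, and add buffer-treated cells grown in 10% serum from seeding. Days in low serum can suppress later colony formation despite full serum in the agar, making your vesicles seem to confer an ability the line already had. Plate equal viable numbers, then compare the two buffer controls first. This matters because the effect has little documentation and your line may differ. If only the 10% control grows, report any vesicle benefit as specific to low-serum preculture. To claim more, show that vesicles also increase colonies after preculture in 10%.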